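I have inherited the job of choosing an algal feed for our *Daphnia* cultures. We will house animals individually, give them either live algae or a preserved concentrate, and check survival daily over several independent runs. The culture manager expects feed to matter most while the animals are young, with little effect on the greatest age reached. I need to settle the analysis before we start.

The obvious first choice is logrank, yet if the manager is right, deaths among old animals could mask the early difference. That timing is only a hunch, so I will check age-specific mortality in a pilot.

If the feeds separate early and then converge, I will prespecify generalized Wilcoxon, using `survdiff` with `rho = 1` and stratifying by run, to emphasize young deaths. Proportional or later effects would favor logrank. I will report both, and call the feeds comparable only if the confidence interval for the mean lifespan difference excludes a meaningful loss.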